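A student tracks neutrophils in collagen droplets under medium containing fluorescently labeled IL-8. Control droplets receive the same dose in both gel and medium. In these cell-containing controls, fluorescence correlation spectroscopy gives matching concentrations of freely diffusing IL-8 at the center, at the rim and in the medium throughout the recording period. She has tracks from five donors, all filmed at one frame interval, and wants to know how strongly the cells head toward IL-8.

**1. The usual approach subtracts the control's outward velocity from the test value. What is its flaw?**

It assumes that equal added doses give equal free concentrations. If collagen adsorbs some attractant, the control may retain a weak outward gradient, and subtraction then removes real chemotaxis. Evidence for such drift is limited, and adsorption is an untested explanation, so each system needs its own check.

**2. Does that flaw affect this experiment?**

No. The student measured freely diffusing IL-8, with cells present, and it was level from the center to the medium for the whole recording. Whatever the collagen may have bound, it left no gradient of free attractant. She can subtract as usual.

**3. What should she calculate?**

She should measure each cell's distance r from the droplet center and compute v = mean[r(t+Δt) − r(t)]/Δt over the same time window in both conditions. For each donor, chemotaxis is v(test) − v(control). She then reports the mean difference with a confidence interval across donors, listing the control velocity alongside it.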